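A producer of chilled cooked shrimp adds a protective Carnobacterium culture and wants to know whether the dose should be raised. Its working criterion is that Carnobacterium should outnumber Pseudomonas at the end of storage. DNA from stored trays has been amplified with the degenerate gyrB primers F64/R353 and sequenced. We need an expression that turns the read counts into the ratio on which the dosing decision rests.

Let Carnobacterium yield C reads, of which a fraction f comes from the co-amplified paralogue parE. Pseudomonas yields P reads, all gyrB. Counting only gyrB gives (1 − f)C/P. With f around 0.70–0.95, the ratio falls roughly 3- to 20-fold, inviting a needless dose increase.

Assigning reads against both genes and summing restores (1 − f)C + fC = C. Use C/P without halving, since pooled reads roughly track abundance. That last relationship is empirical and only semiquantitative, so confirm the ratio by qPCR before changing the dose.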